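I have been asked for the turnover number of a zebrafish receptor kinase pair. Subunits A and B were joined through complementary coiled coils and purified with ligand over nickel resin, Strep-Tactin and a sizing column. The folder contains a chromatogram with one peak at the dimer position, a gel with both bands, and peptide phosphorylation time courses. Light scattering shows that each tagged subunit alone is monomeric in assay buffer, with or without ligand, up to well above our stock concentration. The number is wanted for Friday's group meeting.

Before I divide a rate by a concentration, I need to know which molecule the rate belongs to. That gets difficult when one subunit forms a stable dimer with itself, as EGFR does with EGF. Such a homodimer can persist through two affinity steps, elute beside a weak heterodimer and contribute activity while the gel still shows both bands.

The light scattering settles that question here. Both of our constructs stay monomeric alone, even with ligand and at higher concentrations than I will use. There is no competing homodimer, so a dimer peak containing both proteins is AB. I can do the ordinary calculation.

1. I will get the concentration of the complex from its absorbance at 280 nm, using the summed extinction coefficients of its components, including bound ligand. This deserves the most care, since any error carries straight into the turnover number.

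2. I will convert the assay signal into phosphopeptide concentration with a standard curve and subtract the blank without enzyme.

3. I will fit the early, linear part of each time course, before about a tenth of the substrate is consumed. Later points would pull the rate down.

4. I will confirm that the initial rate scales with the amount of enzyme, so that I know the detection is keeping up.

5. With ATP saturating, I will fit v = Vmax × [S]/(Km + [S]) across the peptide concentrations. Then k_cat = Vmax/[AB], with uncertainty from the replicates and the protein concentration.

On Friday I will present that value as the turnover of the tethered heterodimer, along with the buffer, temperature and substrate. It needs no correction for a second species, and I have no reason to order interface mutants.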